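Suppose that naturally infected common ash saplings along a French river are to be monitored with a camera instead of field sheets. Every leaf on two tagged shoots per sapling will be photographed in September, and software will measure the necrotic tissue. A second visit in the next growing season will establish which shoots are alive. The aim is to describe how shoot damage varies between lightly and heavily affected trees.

Such images come from whatever growth is within reach, and on a badly damaged sapling that includes leafy sprouts from the collar. In naturally infected common ash saplings, shoots with more than 20 leaves, usually these sprouts, show less leaf necrosis and die much less often by the next growing season than other shoots. The evidence is a small comparison of unmatched shoots. Pooling every image can therefore flatter the worst trees, however accurately the software measures lesions.

Take each tree's health class from its crown, scored annually. Tag the terminal shoots of two reachable lower branches, and use the September images to count total leaves, leaves with lesions and leaf scars. At the return visit, record each shoot as living or dead, or as missing if it was girdled below the annual shoot.

Before averaging, sort the image sets by leaf count, using 20 as a starting cutoff. Run the main analysis on shoots with 20 leaves or fewer, state the exclusion, and tabulate the leafier shoots' share, necrosis and mortality separately.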